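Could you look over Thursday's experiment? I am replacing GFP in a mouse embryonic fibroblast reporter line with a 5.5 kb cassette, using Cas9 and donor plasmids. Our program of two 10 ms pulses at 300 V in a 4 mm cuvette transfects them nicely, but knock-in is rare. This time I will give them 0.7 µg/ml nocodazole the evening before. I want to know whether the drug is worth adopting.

A quick run could leave you with nearly empty dishes and the false conclusion that nocodazole is useless. Overnight arrest makes fibroblasts much more vulnerable to electroporation, and 300 V may kill most of them.

Limit the arrest to 15 hours and start at 250 V, where most should survive. Keep both pulses, 10 seconds apart. Try 225 and 300 V alongside, dividing next-day live counts by those of equally seeded, arrested, unpulsed cells. Keep whichever setting leaves the most live transfected cells.

Even then, expect little extra knock-in. I would also pulse untreated cells at your normal setting with 70 µg/ml nocodazole in the cuvette, using 7 µl of 2.5 mg/ml stock in 250 µl total. Plate them without drug and change the medium after 15–18 hours. This may roughly quadruple apparent knock-in, but support comes from one reporter system and labs disagree, so include a matched DMSO cuvette.

Score at about day ten, then amplify and sequence both junctions, because large deletions can also extinguish GFP.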